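Calibrated filaments are meant to find the force at which a rat withdraws from touch. A series designed for paws often ends below the threshold of the chin in a feeding animal, so stronger filaments are needed there. In general, a range established on one target can make another seem insensitive.

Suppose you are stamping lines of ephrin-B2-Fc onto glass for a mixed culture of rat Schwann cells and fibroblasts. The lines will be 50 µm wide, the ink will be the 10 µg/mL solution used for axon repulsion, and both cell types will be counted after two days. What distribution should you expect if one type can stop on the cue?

The ink, like the paw series, was chosen elsewhere, and a stopping cell may need more, as the chin does. An even distribution is therefore possible even from responsive cells. This is unproven for stamped lines, but on mouse stripe assays 10 µg/mL EphB1-Fc reveals only interneuron repulsion, while 50 also reveals striatal accumulation. Go fivefold higher before recording "no response".

1. Print at both 10 and 50 µg/mL, checking by fluorescence that the stronger ink deposits more protein.
2. Print Fc-only controls matched in molarity and clustering antibody.
3. For each cell type, divide on-line density by the sum of on-line and off-line densities.
4. Look for a score above 0.5 at the higher dose, with controls near 0.5.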